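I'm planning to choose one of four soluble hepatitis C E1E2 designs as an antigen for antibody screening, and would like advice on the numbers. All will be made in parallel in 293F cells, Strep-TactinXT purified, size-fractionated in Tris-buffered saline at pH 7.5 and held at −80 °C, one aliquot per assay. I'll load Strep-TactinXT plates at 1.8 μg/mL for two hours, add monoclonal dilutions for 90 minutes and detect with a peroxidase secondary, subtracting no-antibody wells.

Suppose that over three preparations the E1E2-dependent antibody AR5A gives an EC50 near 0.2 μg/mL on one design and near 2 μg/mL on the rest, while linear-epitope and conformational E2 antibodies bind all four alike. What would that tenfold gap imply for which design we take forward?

Take forward the design with the AR5A EC50 near 0.2 μg/mL. A tenfold advantage across three preparations is good evidence that it presents the assembled E1E2 epitope best.

Your other antibodies make that reading convincing. Equal linear-epitope binding indicates comparable antigen loading, and equal conformational E2 binding indicates that E2 folds similarly in all four. The difference is therefore specific to a site that needs E1 and E2 correctly associated. The EC50 won't distinguish a better-formed epitope from a larger share of correctly assembled molecules, but either favours the same choice.

Could freezing have damaged the other three? Each aliquot is thawed once from the same buffer, and general unfolding or aggregation should disturb conformational E2 binding too. A single thaw would have to disrupt just the E1E2 site, severely and reproducibly, while sparing one design. That is unlikely, and would still favour that design for a reagent you will store frozen. It gives your screen the best chance of finding E1E2-dependent antibodies alongside those against E2.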